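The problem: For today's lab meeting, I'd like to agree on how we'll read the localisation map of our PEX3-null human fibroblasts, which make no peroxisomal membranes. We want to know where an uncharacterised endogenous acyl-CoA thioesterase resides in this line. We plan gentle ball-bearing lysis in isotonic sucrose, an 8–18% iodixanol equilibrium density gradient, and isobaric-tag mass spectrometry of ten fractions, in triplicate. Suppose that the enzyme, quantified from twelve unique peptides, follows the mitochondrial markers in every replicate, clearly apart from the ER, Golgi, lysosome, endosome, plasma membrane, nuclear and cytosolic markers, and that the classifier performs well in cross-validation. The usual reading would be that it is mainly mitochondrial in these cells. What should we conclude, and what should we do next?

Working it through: A gradient tells us what a protein travels with, so the question is whether anything other than mitochondria could give this profile. For an acyl-CoA thioesterase, my first thought is peroxisomes. I know the family has peroxisomal members, peroxisomes can overlap mitochondria on gradients (though some labs find they separate well), and they are missing from our marker list. Good cross-validation wouldn't expose a missing class. However, these cells make no peroxisomal membranes, so there are neither peroxisomes nor empty ghosts to hide under that peak. That alternative goes.

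What else comes with losing PEX3? Peroxisomal matrix proteins generally stay in the cytosol or are degraded, and some membrane proteins are known to end up on mitochondria. Our enzyme could be such a displaced protein, or the surviving mitochondrial share of one normally found in both places. That would matter if we were claiming its address in normal fibroblasts. We are asking where it lives in this line, though, and a protein rerouted to mitochondria is still there.

The mutation might also change lipid composition and organelle density, but our markers come from the same cells and the same gradients, so they would shift with their organelles. They remain clearly resolved, which also argues against the ER or lysosomes being the real host.

Could the enzyme have stuck to mitochondria after lysis? Gentle isotonic breakage gives little reason to expect wholesale redistribution, and loose adsorption would usually leave a substantial cytosolic signal. An aggregate would have no particular reason to track mitochondrial markers at equilibrium three times over. As for the measurement, twelve unique peptides make confusion with a relative very unlikely, and interference between isobaric tags tends to blur profiles together, whereas ours are distinct.

I'd be comfortable, then, agreeing on the usual reading with high confidence. If the data come out as described, we conclude that the enzyme is mainly mitochondrial in these PEX3-null fibroblasts. No additional experiment is needed for that claim, so we should run the map as planned and write up the assignment in those words.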